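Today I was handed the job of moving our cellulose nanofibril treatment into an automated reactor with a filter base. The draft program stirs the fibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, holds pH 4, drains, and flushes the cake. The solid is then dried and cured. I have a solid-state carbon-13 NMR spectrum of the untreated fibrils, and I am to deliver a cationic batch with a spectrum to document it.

A rushed run could have me labeling plain cellulose as cationic. Flushing precedes curing, so silane held at pH 4 can drain away, probably still uncondensed.

I will set the controller to pH 8, allow two hours for hydrolysis, and stir with the fibrils for a full day at room temperature before flushing, drying and curing. I should expect some clumps. Retention in this reactor is untested, so I will wash a sample with ethanol, look for new alkyl signals at 12–33 ppm, and confirm that its zeta potential is positive.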